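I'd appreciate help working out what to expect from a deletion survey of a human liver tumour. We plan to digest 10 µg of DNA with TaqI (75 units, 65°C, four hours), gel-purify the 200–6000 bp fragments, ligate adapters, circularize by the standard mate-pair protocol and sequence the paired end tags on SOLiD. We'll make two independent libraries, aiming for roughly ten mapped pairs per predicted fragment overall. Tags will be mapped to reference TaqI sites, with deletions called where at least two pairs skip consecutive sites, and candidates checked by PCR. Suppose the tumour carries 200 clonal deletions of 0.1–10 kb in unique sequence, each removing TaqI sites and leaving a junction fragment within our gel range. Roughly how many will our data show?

With uniform sampling at ten pairs per fragment, almost every junction would reach the two-pair threshold. However, a heterozygous junction receives only about five pairs, or three to four with typical normal-cell contamination. That alone would reduce detection to roughly 85–95%.

The larger risk is that the average hides very uneven coverage. Mate-pair circularization normally uses a narrow size range, whereas these fragments span thirtyfold. Ring closure depends strongly on length: multi-kilobase fragments close less readily than those of several hundred bases, while the shortest are hindered by stiffness. Gel recovery and amplification add further bias. Each junction has one fixed length and one pair of end tags, so a disfavoured or poorly mappable junction has no overlapping fragments to rescue it.

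The controls would miss this. Both libraries share the same biases, and PCR verifies only the deletions that were called. If coverage varies between fragments by about as much as its mean, which is plausible here, a mean of four pairs leaves roughly 35–50% of junctions below threshold.

The data should therefore show roughly 100–130 of the 200 deletions, with the exact number depending on purity and library bias. Circularizing narrow size fractions separately should improve recovery. Sensitivity can be estimated by downsampling reference-fragment counts to the expected junction dosage and scoring how many retain two pairs at each length.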